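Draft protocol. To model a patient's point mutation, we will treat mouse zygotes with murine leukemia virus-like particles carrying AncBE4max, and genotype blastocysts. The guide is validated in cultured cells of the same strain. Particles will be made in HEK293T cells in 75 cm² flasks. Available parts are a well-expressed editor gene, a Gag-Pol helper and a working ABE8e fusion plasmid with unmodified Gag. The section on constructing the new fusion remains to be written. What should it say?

Comments. A strain polymorphism under the guide is a common fear, but validation in the same strain removes it.

Less obviously, the editor's abundance will depend on a sequence borrowed from another construct. Ribosomes must get through the first part of a fusion to make the second, so the first can become a bottleneck that testing the second alone never reveals. Here Gag comes first, and a rapid enzyme like ABE8e may succeed in spite of it. Reusing it unexamined could cost many embryos and suggest, wrongly, that zygotes resist this deaminase.

Keeping Gag's viral codons can leave AncBE4max preparations with about half the editor that human codons provide, probably because less fusion is made. The editing benefit is known from cell lines, and embryo editing can remain low even after recoding, so plan for modest rates. I suggest this wording.

1. Synthesize the fusion's Gag with human codons, to suit the producer cells, without altering its amino acids.
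2. Retain the editor sequence, tag, cleavage site, export and localization signals, and the existing helper.
3. Produce native and recoded particles in parallel, with 400 ng envelope, 3,375 ng helper, 1,125 ng fusion and 4,400 ng guide plasmid per flask.
4. Determine editor-to-p30 ratios by ELISA, and compare dose curves in cultured mouse cells.
5. Take the recoded version into zygotes once both cargo and editing are confirmed to be higher.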